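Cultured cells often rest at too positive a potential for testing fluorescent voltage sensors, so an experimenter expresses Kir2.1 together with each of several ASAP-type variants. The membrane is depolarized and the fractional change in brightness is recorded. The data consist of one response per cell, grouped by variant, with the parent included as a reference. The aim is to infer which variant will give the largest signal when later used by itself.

Begin with how voltage becomes light. A sensor follows approximately

F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)),

where A is amplitude, Vh is midpoint and k is slope factor. Comparing responses directly assumes that the added channel changes only V. However, Kir2.1 also lowers A and moves Vh positive, even under voltage clamp. It probably packs against the voltage-sensing domain, although binding is only inferred.

Let R be a variant's response alone and L its fractional loss over the same voltage step. The observed response is R × (1 − L), and normalization gives

score = [R(variant)/R(parent)] × [(1 − L(variant))/(1 − L(parent))].

The second factor cancels only if the losses match. Yet single mutations can move L between roughly a sixth and two thirds, so equally good sensors can score more than twofold apart. L also grows with channel expression, which rules out a fixed correction. The experiment must therefore make L small.

1. Replace Kir2.1 with a weakly interfering candidate such as Kir2.2. Adjust its DNA dose by measuring resting potential, since low interference does not guarantee adequate hyperpolarization.
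2. Fix V by clamping the parent and several variants from −120 to +80 mV, both alone and with the candidate.
3. Divide each cell's fluorescence by its value at −120 mV and fit the equation above. Nearly flat curves give unreliable parameters.
4. Obtain ΔF = F(−120) − F(+80), then L = 1 − ΔF(with channel)/ΔF(alone).
5. Plot ΔF against current density at −120 mV. Extra scatter and a downward trend suggest interference. Clamp error requires current, so suppression that persists with a nonconducting channel, such as Kir2.1-V302M, implicates an effect on the sensor.
6. If losses and midpoint shifts are small and rankings hold, measure all variants with the new channel. The second factor is now near one, and the score reflects the sensor's own performance.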